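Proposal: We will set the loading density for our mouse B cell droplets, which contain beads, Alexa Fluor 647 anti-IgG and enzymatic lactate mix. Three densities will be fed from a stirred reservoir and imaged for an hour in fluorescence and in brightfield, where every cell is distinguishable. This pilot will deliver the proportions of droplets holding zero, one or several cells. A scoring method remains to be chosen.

Review: Settling during loading would be the usual objection, but the reservoir is stirred. More striking is that live cells meet two detection chemistries at once, which can ruin a reporter that behaves perfectly in standards. With this mix, many B cells destroy the dye in their droplets, probably oxidatively, so that their IgG secretion cannot be measured.

To distort a result, however, that fading must feed into the measurement or decide which droplets are kept. It may well happen here, but a cell in a faded droplet is just as visible in brightfield.

Score occupancy in the ordinary way. Count cells in a few thousand droplets per density in the first brightfield frame, compare the proportions with Poisson expectations, and choose the highest density with an acceptable share of multiples. No additional controls are needed.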